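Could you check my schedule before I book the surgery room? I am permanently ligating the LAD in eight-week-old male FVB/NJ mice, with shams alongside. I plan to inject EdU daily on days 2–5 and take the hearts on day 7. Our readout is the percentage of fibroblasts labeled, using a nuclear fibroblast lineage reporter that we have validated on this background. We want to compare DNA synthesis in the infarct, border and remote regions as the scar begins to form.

An EdU injection marks only cells that copy their DNA shortly afterward, so the doses must coincide with activity in the population being counted. That causes trouble when people count cardiomyocytes in these mice. Their DNA synthesis appears to peak around days 12–15, and first-week dosing picks up roughly a tenth as much or less. You are counting fibroblasts, which proliferate most strongly during the first week. Your schedule fits them, so keep it.

1. Randomize mice to ligation or sham surgery, and call the day of surgery day 0.
2. Give 200 µg EdU intraperitoneally at the same hour on each of days 2–5.
3. Harvest on day 7 and fix all hearts identically. Save a piece of small intestine from each mouse, since its crypts provide a check on delivery.
4. Starting at the suture, take five sections spaced 500 µm apart. Use matching levels in shams.
5. Develop the EdU, detect the reporter and counterstain the nuclei. Copper click chemistry can quench fluorescent proteins, so use an antibody against the reporter if necessary. Include tissue without EdU to establish background.
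6. Outline the three regions by a fixed rule, and select fields with the EdU channel hidden. Code the images before scoring.
7. In each region, divide the number of nuclei positive for both signals by all reporter-positive nuclei and multiply by 100. Finding 100 positives gives about 10% relative counting error, although quiet regions will be less precise.
8. Compare regions within hearts, treating each mouse as one replicate.

You should see much more labeling in and around the infarct than in remote or sham tissue. If a heart is unexpectedly blank, inspect its intestinal control and confirm that the ligation produced an infarct. Report the result as the fraction of day 7 fibroblasts carrying label from days 2–5, which includes daughters of the cells originally marked.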